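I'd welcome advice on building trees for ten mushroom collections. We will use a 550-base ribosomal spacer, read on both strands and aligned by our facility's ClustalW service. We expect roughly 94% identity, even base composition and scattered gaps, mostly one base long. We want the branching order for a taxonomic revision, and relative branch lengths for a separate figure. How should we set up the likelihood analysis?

The choice turns on the fact that your input will already contain a program's guesses. A fuller model usually helps when its input is right, but it can lose that benefit by finding elaborate explanations for upstream mistakes.

In your case the guesses concern which bases share ancestry. ClustalW tends to pack sequences into too few columns, so that some true gaps become mismatches. A column-wise indel model, the tempting way to use all your data, cannot question those columns. It fits events that never occurred, which could put the wrong collections together in your revision.

Similarity of 94% doesn't prevent this. The model can lose its entire advantage in branching order and finish just behind gaps treated as missing. Branch lengths behave differently: on a distance that compares branches after scaling each tree to a mean branch length of one, it can remain about a tenth better. These expectations rest on small simulated trees, so take them as a starting point for your spacer.

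Use gaps as missing for the revision, and consider the indel model separately for the figure. Tabulate gap lengths first, because it counts one long gap as many events. If single bases dominate as expected, use it for relative lengths. If three-base gaps dominate, or there is a tail of long ones, keep gaps as missing for both.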